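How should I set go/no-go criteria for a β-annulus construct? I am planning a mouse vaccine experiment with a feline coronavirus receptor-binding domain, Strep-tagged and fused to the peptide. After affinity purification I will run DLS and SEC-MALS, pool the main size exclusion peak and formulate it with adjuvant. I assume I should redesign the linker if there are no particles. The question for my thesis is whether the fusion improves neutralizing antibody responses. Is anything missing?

Make purity, solubility and correct folding your criteria, and go ahead even without particles. Your question is about antibodies, and nothing you describe requires a defined assembly.

For one viral receptor-binding domain, the β-annulus fusion is predominantly monomeric by DLS and SEC-MALS, yet mice make substantially more antibody and neutralize better than with unfused protein. Your redesign rule would have eliminated it. Your domain may behave differently, which is why you need the following comparison.

1. Size an aliquot for your records, but keep the affinity-purified preparation for injection. Don't pool only the main peak. The benefit might come from a few stable aggregates that you would be removing, although reversible assembly in tissue or interaction with antigen-presenting cells could also explain it.
2. Produce an unfused control with identical domain ends and Strep tag. Purify it the same way and bring both proteins to comparably low endotoxin.
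3. Immunize around six mice per protein, using equal doses and the same adjuvant.
4. Measure titers and neutralization following both the prime and the boost. A difference demonstrates a benefit and leaves the mechanism open.
5. If neither group responds, both max out or the spread is very wide, adjust the conditions and run it again.

You may be tempted to screen on something else first. The known fusion does dissociate a little more slowly from immobilized receptor and persists longer in lymph nodes, but neither property is validated for ranking constructs. Early imaging is particularly misleading, since the fusion's signal can be lower than the control's at one day and higher at three.

Expect to use more animals this way, and know that there is no head-to-head evidence for it over other screening rules. Make your go/no-go call on the sera. Stop if they exclude a gain worth having. If the fusion is clearly ahead, repeat with an independent batch, and recheck it any time you alter the purification.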